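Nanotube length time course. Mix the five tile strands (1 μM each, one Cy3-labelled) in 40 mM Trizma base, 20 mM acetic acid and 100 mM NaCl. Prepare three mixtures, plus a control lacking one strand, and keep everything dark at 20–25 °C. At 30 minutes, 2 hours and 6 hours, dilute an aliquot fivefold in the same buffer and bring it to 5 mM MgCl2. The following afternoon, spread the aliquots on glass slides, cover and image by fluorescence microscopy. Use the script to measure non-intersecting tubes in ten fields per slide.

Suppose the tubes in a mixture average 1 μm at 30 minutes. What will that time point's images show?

The images represent 30 minutes only if assembly stops at sampling. That aliquot actually waits roughly a day, about fifty times its nominal age, at assembly temperature.

Fivefold dilution leaves 200 nM total tile and slows encounters, but the sodium remains, and 5 mM magnesium strengthens sticky-end binding, lowering the free-tile concentration needed for growth. If half the tiles remain free, rough attachment constants of 10^5 to 10^6 per molar per second give one addition per site every 10 to 100 seconds. At about 14 nm per layer, initial growth is of order 0.5 to 5 μm per hour. The available tiles would therefore be largely consumed before imaging, doubling the mean length in this example unless many new tubes nucleated.

Even depletion does not ensure arrest, because tubes can join end to end over hours. The missing-strand control cannot reveal either process, since it never forms tubes.

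The images will most likely show tubes well above 1 μm, plausibly several micrometres, resembling the later samples and flattening the time course. Each aliquot should receive magnesium only immediately before deposition and be imaged within minutes of sampling.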